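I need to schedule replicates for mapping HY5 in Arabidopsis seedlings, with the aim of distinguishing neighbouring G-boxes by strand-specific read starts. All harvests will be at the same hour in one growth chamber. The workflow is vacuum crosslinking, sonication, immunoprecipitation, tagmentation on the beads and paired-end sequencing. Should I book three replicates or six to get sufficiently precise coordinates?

Daily variation in light signalling would be most people's concern, but the fixed harvest time controls it.

Before counting replicates, I should ask what each one measures. We will read direction from DNA ends, yet recut the DNA once it has been isolated. A piece that no longer includes the anchoring point can point away from it. Repetition reduces random noise, but reproduces that confusion every time.

HY5 is my anchor, and Tn5 does the recutting. In yeast it leaves forward and reverse starts on both flanks, probably by keeping cut pieces joined during washes, and it favours longer inserts. I can only suspect this in seedlings, but I could pay for six libraries and still confuse adjacent G-boxes.

Since tagmentation can blur positions that ligation resolves better, I'll budget for adapter ligation to sonicated ends, including elution, crosslink reversal, purification, end repair and A-tailing. First I'll book a duplicate pilot, splitting each sample between the two methods. At isolated G-boxes I'll inspect 200 bp and 2 kb windows, because the narrow view hides shoulders. If the yeast behaviour carries over, ligation should give cleaner opposing lobes. I'll then choose the replicate number from the ligated libraries' summit-to-motif errors and their agreement.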